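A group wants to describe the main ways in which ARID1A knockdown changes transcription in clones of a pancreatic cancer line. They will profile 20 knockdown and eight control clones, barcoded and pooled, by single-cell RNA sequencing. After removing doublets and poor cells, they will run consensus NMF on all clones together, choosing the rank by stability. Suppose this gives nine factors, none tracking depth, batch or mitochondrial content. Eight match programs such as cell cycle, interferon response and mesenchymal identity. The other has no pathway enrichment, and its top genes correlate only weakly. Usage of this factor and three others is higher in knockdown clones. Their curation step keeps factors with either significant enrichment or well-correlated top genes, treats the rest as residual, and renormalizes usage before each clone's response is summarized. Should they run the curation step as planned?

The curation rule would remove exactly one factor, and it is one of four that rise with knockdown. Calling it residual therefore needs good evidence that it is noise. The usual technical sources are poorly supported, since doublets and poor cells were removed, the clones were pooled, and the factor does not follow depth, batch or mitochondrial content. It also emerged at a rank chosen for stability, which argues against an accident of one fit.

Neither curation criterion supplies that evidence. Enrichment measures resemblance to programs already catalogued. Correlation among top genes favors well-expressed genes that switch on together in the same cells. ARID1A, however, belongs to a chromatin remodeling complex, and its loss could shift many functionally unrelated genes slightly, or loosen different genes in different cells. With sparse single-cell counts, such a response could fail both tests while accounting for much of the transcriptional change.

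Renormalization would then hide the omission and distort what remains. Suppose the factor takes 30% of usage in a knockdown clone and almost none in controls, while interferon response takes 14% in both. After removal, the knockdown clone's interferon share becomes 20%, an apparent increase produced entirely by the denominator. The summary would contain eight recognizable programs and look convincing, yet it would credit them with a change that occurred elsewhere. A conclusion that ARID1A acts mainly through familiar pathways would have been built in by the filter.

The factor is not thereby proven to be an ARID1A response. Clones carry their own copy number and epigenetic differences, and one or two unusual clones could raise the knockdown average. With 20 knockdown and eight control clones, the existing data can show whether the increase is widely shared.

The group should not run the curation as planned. Keeping the factor still leaves them needing to say what it describes. Do the cells that use it most actually resemble one another? A slight shift in the same genes would give them a common state, whereas different genes loosening in different cells would mean that knockdown makes cells more varied. NMF could gather either pattern into one factor, so higher usage, even in most knockdown clones, cannot separate them.

The second reading predicts that high-usage cells correlate poorly with each other across the factor's top genes, and that clones with more usage are more widely scattered around their own centroids. The group should retain all nine factors and measure both properties, comparing them with factors refitted after shuffling each gene independently across cells. Sparse counts also make cells look different, so the comparison should be made at matched depth. The dispersion trend should also hold among the knockdown clones alone, without resting on one or two.

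If the tests agree, they should report increased transcriptional variability as a main response, with no shared state implied. Otherwise, the factor should stay in the summaries as unresolved.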